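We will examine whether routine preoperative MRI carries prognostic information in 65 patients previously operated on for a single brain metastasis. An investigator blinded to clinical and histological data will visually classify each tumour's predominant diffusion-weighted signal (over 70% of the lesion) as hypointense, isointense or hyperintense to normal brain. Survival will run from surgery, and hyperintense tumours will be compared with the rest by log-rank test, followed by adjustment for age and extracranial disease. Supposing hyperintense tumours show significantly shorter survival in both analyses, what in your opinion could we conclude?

Let's follow the signal from the tumour to the survival curve. We start with water moving through tissue, and where that movement is hindered, more signal survives the diffusion gradients. But the image also carries T2 weighting, so watery tissue can shine through while blood products can darken a lesion. Our reader then reduces this mixture to three grades, leaving minority regions behind.

Could we therefore be grouping tumours by something other than diffusion? Partly, yes. However, at the usual b value of about 1000 s/mm², freely diffusing fluid loses roughly 95% of its signal, so brightness should broadly track restriction. Normal brain gives us an internal reference, and the 70% rule stops a bright speck from deciding the grade. To manufacture a survival difference, reading errors would have to follow outcome, which is unlikely with a blinded reader. They would more probably weaken it. Any T2 contribution affects our biological explanation, but it remains part of the routine image we set out to test.

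Next we attach survival to each grade. Brightness might partly stand in for primary tumour type, and our adjustment leaves that open, along with performance status and treatment. This limits claims of added value without erasing the association.

We could conclude that preoperative hyperintensity marks shorter survival in this cohort of resected single metastases, independently of age and extracranial disease. Routine MRI would thus carry prognostic information worth validating. Attributing it specifically to restricted diffusion or dense cellularity would require apparent diffusion coefficient maps and histology.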